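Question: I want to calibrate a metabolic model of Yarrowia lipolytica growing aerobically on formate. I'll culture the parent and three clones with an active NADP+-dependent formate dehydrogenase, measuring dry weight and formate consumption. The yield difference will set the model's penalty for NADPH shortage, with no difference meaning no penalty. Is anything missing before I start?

Best answer: People often object that optical density isn't yield, but you are weighing cells and measuring consumption. Look instead at the assumption that your perturbation moves only one thing. If it also imposes a burden, a parameter fitted to the response silently absorbs that burden.

The unmodelled burden here would be reactive oxygen species (ROS), which formate generates by inhibiting complex IV and which extra NADPH may increase. You would underestimate the shortage, perhaps setting it to zero. This isn't seen consistently across labs, and the evidence for masking rests on culture density, so establish whether it affects your yields.

The enzyme's benefit can be concealed by the oxidation that it provokes. Culture both genotypes with and without 10 mg/L butylated hydroxytoluene, keeping solvent equal, and measure ROS in all four groups. Masking should appear as elevated ROS that protection lowers, together with a disproportionate gain that puts the protected clones above the protected parent. If you find that, fit the shortage and the damage separately.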